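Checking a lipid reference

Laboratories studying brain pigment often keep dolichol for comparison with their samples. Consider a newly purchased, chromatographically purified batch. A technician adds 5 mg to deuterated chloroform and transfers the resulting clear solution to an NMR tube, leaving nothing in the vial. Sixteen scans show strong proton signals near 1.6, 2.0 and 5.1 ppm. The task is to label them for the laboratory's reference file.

These peaks can be assigned directly to dolichol. Extra precautions become necessary when a barely soluble solid, such as neuromelanin in DMSO, sheds minor compounds that compete with its small dissolved fraction. One then extracts the residue repeatedly and compares diffusion rates before trusting any peak. In this example, all the material entered solution, so minor constituents remain minor. Reference the chemical shifts, mark the solvent and water lines, and compare positions and integrals with those expected for dolichol. If they agree, this single spectrum is sufficient for the file.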